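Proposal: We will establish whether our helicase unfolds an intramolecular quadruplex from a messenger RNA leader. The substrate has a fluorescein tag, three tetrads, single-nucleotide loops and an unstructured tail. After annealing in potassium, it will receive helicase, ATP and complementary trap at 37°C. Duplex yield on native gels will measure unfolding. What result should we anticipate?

Review: Your measure is an end product that more than one starting form could yield. Such totals exaggerate the contribution of interest, especially when it is small. In HIV research, a drug can raise the viral structural protein in culture fluid while particle release collapses, probably because the assay also counts soluble protein.

Your extra contributor would be intermolecular quadruplex formed during annealing, which gives an identical duplex. A fold as stable as yours may resist an enzyme that takes those assemblies apart. I would not be surprised by rising duplex with no intramolecular unfolding at all, which you would score as success. Evidence for that selectivity is narrow, though, and your enzyme may differ.

Please make loss of the intramolecular band the endpoint. Divide the intramolecular, duplex and intermolecular signals by the total for all RNA in the lane, and plot all three from time zero, with and without helicase. Claim unfolding of the leader's fold only if its own fraction falls reproducibly further than with trap alone.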